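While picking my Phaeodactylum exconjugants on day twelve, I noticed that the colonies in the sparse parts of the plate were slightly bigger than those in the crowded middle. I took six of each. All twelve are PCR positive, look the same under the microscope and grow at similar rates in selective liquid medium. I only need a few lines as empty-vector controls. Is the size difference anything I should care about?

No, that's normal. Colonies with fewer neighbours get more nutrients and light, so they grow a little bigger. Their similar growth in selective liquid is good evidence that the difference came from their position on the plate, and any of the twelve should make a suitable control.

I'd keep three as working lines and a couple as spares. Choose at random among those that were clearly separate colonies, since they are the most likely to be clonal. If one you want was touching a neighbour, restreak it once on selective agar.

Maintain them under selection, because episomes are gradually lost without it, and give them the same medium, antibiotic concentration and subculture schedule as your experimental lines. Treat the three as separate biological replicates so that you can see the ordinary variation between lines. Streak each onto a selective plate as a backup, and they're ready to use.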